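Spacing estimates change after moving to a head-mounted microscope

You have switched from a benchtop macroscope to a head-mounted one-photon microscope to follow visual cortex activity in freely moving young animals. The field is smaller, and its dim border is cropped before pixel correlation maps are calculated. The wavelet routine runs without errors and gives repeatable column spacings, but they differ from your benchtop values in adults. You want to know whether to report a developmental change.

Run a flat map through each animal's cropped field before interpreting the difference. Assign one correlation value to all retained pixels and analyze it exactly like the recording. The routine has to select some wavelength, and without periodic structure it can settle on one set by the field's border. A fixed aperture would make that answer very repeatable. If your software removes the mean, build this null from a smooth, nonperiodic decay plus matched noise.

Then complete these checks.

1. Use the same fit throughout. Morlet wavelets with k = 7, 24 orientations and 0.005 mm increments are workable. Search on both sides of the expected spacing, use a grid of seeds, and average the best local wavelengths per animal.
2. Test recordings against their nulls, paired by animal, separately for young animals and adults. Record both wavelengths and the confidence interval of the gap.
3. Examine the maps with a wide passband, such as 0.05–3.2 mm, because tight filtering can introduce periodicity. Expect columns to appear as repeated patches, with a trough and recovery in correlation over distance.
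4. Crop clearly modular benchtop maps with the head-mounted masks. If their spacing holds, the small field is adequate for comparable columns. If it shifts, field size may explain your difference.
5. Treat the difference as one of column spacing only when both groups show repeated patches and separate from their nulls. Otherwise, list the failing group's spacing as not established.

This effect has been examined in little data, so measure it on your own instrument. It matters less when many obvious cycles lie well inside the field.

An estimate that matches its null leaves modules possible, and applies only to the activity recorded. To distinguish widespread coactivation from intermingled responses, obtain two-photon correlations for cells under 100 µm and 300–400 µm apart. Coactivation keeps both high.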